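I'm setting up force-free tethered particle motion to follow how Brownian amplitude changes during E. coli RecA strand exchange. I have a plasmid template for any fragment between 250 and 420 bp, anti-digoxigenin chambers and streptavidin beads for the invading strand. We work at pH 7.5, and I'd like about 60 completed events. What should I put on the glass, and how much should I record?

Best answer: Your data will consist only of successful entries into a short, surface-bound molecule, so its ends matter. A partner that is zipped up along its whole length can be a poor acceptor in single encounters, even when it reacts in a test tube. Unpaired stretches probably offer somewhere to begin, and may also relieve twisting strain.

If you simply anchor a double-stranded fragment of your plasmid, RecA filaments will visit and leave, and you will have almost no trajectories to analyse. Lowering the pH to 6.5 brings such a target up to only about one stable tether in twenty encounters.

Stay at pH 7.5 and use a partial duplex. Make a 420-nucleotide strand with 5′ digoxigenin, complementary to the whole invading strand. Anneal a 344-nucleotide outgoing strand to its centre, so that 38 bases remain single-stranded on either side, and gel-purify the hybrid. Tails of 35–40 nucleotides work, though they haven't been optimised. They give stable tethers in about 10–20% of encounters, with little capture when RecA is omitted.

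Count as products only the tethers whose motion matches a full-duplex standard, about two-thirds of them. At 30 encounters per 15-minute field, 30 × 0.15 × 0.65 gives about three products, so book around 21 fields and adjust after a pilot.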